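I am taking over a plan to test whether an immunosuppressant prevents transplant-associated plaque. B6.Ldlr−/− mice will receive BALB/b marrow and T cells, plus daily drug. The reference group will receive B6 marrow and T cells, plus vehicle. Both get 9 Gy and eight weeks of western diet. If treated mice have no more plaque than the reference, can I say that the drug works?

That would be a claim of return to baseline, with the baseline borrowed from genetically different material. If the treated material naturally starts lower, a useless intervention can look like a cure.

Our treated mice will build plaque with BALB/b macrophages. Even undrugged, such grafts can give smaller lesions than B6 grafts while their T cells add to disease, probably because the strain is resistant. This isn't found consistently across laboratories, so I must check it here, but the proposed result wouldn't establish any drug effect.

I need BALB/b marrow with and without five million T cells, each under vehicle and drug. The vehicle pair should reveal the alloreactive excess, and an effective drug should shrink that gap. A vehicle-treated B6 pair will check that the excess requires mismatch, and its marrow-only arm will help me gauge the donor effect. I will judge efficacy entirely among recipients of BALB/b marrow.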